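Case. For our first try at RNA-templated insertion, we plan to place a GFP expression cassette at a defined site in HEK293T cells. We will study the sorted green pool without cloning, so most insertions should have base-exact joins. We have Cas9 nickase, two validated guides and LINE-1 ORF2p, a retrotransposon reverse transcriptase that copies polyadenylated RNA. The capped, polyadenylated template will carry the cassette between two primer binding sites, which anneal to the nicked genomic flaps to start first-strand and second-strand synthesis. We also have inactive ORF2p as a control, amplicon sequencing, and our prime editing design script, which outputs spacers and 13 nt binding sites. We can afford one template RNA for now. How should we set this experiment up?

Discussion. The easy path is to take the script's 13 nt binding sites, put them around the cassette and order the RNA. With only one template, I need to ask whether that length transfers from prime editing.

There, the binding site is part of the guide, so Cas9 holds it right beside the flap. My template is a separate molecule that must find the flap and stay paired without that tether. The second site has a further job, since its DNA copy must capture the other flap after the whole cassette has been reverse transcribed. Thirteen base pairs of DNA would be marginal at 37 degrees.

What happens if pairing is weak? I know that ORF2p can extend poorly matched primers, add untemplated bases and switch templates. Cellular end joining could also rescue an unpaired end. So short sites risk imprecise joins as well as low yield, and sorting would not remove those, because a self-contained cassette glows regardless of its junctions. Longer homology should favour resolution in the correct register.

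Against that, Cas9 exposes only about 17 nt of flap, so extra length might go unused at first. But it could pair as the DNA frays or is processed. The usual objection to long sites, that they bind the spacer within the same guide molecule, is also weaker with a separate template.

Could green cells arise elsewhere in the genome? Native ORF2p has its own endonuclease and can insert polyadenylated RNA at its own nicks. Inactive ORF2p would not reveal that, and target amplicons would miss it. Cas9 supplies my nicks, so that activity is dispensable. Fluorescence from direct RNA translation worries me less, as it fades with passage.

I will keep the guides but override the script, ordering sites of about 40 nt, with the 3′ site complementary to the first flap and the 5′ site matching the second. I will use endonuclease-dead, polymerase-active ORF2p, sort after transient signal fades, and sequence both junctions. I am fairly confident in going longer, though 40 is a judgement and exact joins remain to be measured.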